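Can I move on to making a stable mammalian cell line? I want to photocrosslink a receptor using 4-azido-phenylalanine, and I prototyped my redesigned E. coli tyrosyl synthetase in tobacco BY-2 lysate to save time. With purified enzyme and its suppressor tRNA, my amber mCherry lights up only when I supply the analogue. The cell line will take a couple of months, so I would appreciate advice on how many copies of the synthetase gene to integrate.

Before choosing a copy number, run that reaction again with everything except the synthetase. BY-2 extract can support azido-phenylalanine-dependent suppression on its own once the tRNA is present, seemingly through plant synthetases. Those enzymes won't accompany your construct into mammalian cells, so you could spend months on a redesign that never worked. The mechanism hasn't been confirmed, but the check takes only a few wells.

Measure replicates with enzyme (C), without enzyme (H), and with uninterrupted mCherry (R). Take a no-template reading off all three, then calculate (C − H)/R. You want a gain that stays positive when you repeat the experiment.

If C and H match, your design remains unproven. When both are close to R, the extract may be concealing real activity, so drop the analogue or tRNA concentration and try several enzyme doses, including none. Clicking a dye onto the product won't settle this, since the azide reacts whichever enzyme loaded it.

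Once you see a clear gain, confirm it by transient transfection and work out the gene dose there.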